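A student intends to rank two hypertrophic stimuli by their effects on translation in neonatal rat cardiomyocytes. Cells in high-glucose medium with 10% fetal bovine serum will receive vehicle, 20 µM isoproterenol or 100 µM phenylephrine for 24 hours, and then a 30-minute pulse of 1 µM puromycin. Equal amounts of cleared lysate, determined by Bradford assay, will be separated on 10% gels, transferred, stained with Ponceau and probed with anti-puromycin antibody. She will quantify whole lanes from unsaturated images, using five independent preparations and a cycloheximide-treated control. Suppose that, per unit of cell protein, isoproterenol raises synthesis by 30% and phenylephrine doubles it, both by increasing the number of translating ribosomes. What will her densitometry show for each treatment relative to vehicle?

Puromycin terminates the chains it labels, so could it distort the fold changes? That would require it to deplete translation appreciably or to label with different efficiency between groups. At 1 µM for 30 minutes it tags only a small fraction of nascent chains, and every group receives the same pulse. Because both stimuli add translating ribosomes, the number of tagged chains should rise in proportion. Equal protein loading matches the basis of the stated increases, and unsaturated whole-lane measurement captures the smear of truncated products.

Above the low cycloheximide background, she should find roughly 1.3 times the vehicle signal with isoproterenol and roughly twice the vehicle signal with phenylephrine, ranking phenylephrine higher.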